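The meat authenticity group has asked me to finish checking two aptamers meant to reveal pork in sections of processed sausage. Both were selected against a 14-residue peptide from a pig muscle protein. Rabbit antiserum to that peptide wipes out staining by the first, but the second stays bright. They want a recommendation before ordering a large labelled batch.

I can't condemn the second yet. Fourteen residues can carry two epitopes, and the rabbit may have ignored one. Extra serum wouldn't fill that gap.

So I'll ask whether it binds peptide already held by those antibodies. I'll coat protein A beads from the serum, wash, and incubate for an hour with or without 3 µM peptide. After three washes, each aptamer goes on separately at 1 µM for an hour. I'll wash three times again, elute with 0.15 M NaOH, neutralise with equimolar HCl, and count copies by real-time PCR. A high ratio of copies with peptide to copies without, for the second aptamer only, would support separate sites.

The sections need their own test. Staining with 250 nM aptamer, premixed with a 50-fold molar excess of recombinant target, should be weaker, while an unrelated aptamer's staining should survive the same treatment. A pull-down from homogenate and an antibody blot will check recognition of the pork protein itself.

If everything agrees, it stays on the order, though additional targets remain possible. Until then, its specificity is open.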